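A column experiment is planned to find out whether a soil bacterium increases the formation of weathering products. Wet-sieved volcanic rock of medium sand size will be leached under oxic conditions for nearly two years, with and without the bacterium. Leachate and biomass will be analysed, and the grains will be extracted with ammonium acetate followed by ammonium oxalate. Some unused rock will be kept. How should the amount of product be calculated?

Begin with what enters the extract. For each element and reagent, the yield is E = (C − B)V/m, where C is the extract concentration, B the reagent blank, V the volume and m the dry rock mass.

Each reagent dissolves some starting material, R, along with new products, S. At time t, therefore,

E(t) = R(t) + S(t), and E(0) = R(0).

An uncorrected yield is thus no measure of S. Subtracting the unused rock gives

E(t) − E(0) = S(t) − [R(0) − R(t)].

This equals S only when the bracket is zero or negligible beside it. Yet crushed basalt and rhyolite of this size yield less after about 20 months of oxic leaching than before, even when well rinsed, and glass-rich basalt drops most. The left side is then negative. Since S cannot be negative, R must have shrunk by more than S grew.

The error matters because the extracts generally hold about ten times as much as leachate and biomass combined. A shift of a tenth in the baseline can rival both.

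The procedure follows from these relations.

1. Extract triplicates and reagent blanks before leaching, after the first few months and at the end. A fall shows that R is not fixed. A steady or rising yield leaves the matter unsettled, since gains in S can hide losses in R.

2. If yields fall, try replicated uninoculated columns of equal leaching time as the first reference. The difference is E(inoculated) − E(control) = ΔS + ΔR. The initial yield drops out, but ΔR need not be zero, so this is a relative effect only.

3. Calculate minimum element release separately, as cumulative leachate plus biomass uptake minus inputs.

4. Seek independent evidence, such as images of grain surfaces, before claiming secondary phases.

Report the bacterium's effect on each extractable pool, and call E(t) − E(0) a net change in extractability.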